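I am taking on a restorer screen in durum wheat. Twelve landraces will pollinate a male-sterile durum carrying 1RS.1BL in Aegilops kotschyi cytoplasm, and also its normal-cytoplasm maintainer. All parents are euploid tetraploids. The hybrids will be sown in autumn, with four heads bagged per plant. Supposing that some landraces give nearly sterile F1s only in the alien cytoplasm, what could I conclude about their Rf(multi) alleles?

Sterility from unbalanced chromosome numbers comes to mind first, but every parent is a euploid tetraploid.

The harder matter is that my control varies one factor while my conclusion would concern another. A comparison can assign responsibility only to what it separates, and anything that travels together remains unresolved. My paired hybrids separate the two cytoplasms, but never separate a landrace's 1BS from its other chromosomes. I could say that this particular hybrid is poorly restored. If I went on to say that the allele is weak or absent, I might be reporting nonrestoring variants that don't exist.

Bread wheat gives me grounds for caution. In this cytoplasm, a nearly sterile F1 with a fertile control can still carry a fully functional Rf(multi), which yields about 2 seeds per spikelet in the first backcross with no increase in copy number. That rests on a handful of accessions and has no established explanation, so whether durum does likewise is something I have to test.

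I'll record such landraces as unresolved until I have backcrossed them. The sterile F1s will receive pollen from the 1RS.1BL maintainer, so that any intact 1BS in the progeny must be the landrace's. After picking out 1B + 1RS.1BL plants with markers, I'll score their bagged heads alongside a known single-dose durum restorer, the sterile tester and normal-cytoplasm plants. Seed set matching the single-dose control would indicate a working allele. I would call one nonrestoring only if sterility lasted through additional backcrosses and held with a different tester.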